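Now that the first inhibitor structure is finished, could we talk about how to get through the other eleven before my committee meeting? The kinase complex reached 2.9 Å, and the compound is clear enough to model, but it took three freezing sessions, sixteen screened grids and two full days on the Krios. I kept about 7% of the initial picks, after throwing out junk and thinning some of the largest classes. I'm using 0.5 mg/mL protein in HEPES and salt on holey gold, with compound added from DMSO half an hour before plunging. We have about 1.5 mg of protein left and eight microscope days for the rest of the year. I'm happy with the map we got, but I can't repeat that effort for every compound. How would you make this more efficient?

I'd spend one round fixing the grids, then use that condition for every compound. Keeping 7% and thinning the largest classes suggests preferred orientation and damage at the air-water interface. Check the unthinned orientation plot to see how much is views rather than junk.

If views are biased, add 200 µM cryo-EM additive peptide (the lysine-rich 21-mer resembling cyclin B1's amino terminus) on ice before freezing. It can broaden the views of small kinase-cyclin complexes at your current concentration, possibly by competing for the interface. It's little tested and may not suit your complex, so also try 3 to 5 mg/mL protein with either 4 to 8 mM CHAPSO or 0.01% LMNG.

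Use the solved inhibitor and about 0.3 mg of protein, including an additive-free control. Compare at least 500 movies each, ideally on a screening microscope, by usable particles per movie, spread of views and directional resolution in 3D. If nothing helps, try graphene oxide at about 0.1 mg/mL protein, or a 30° tilt, which only partly restores coverage.

Then freeze three grids per compound in one or two sessions. At 3 µL, that takes about 0.05 mg before losses with peptide, or 0.4 mg at 4 mg/mL with detergent. Keep DMSO constant at 1% or less, with compound in two- to threefold excess over sites and well above its Kd. Concentrated protein will need more compound, so check solubility.

Budget one microscope day for testing, five and a half for collection and the rest for repeats. Use beam-image shift, pick with Topaz trained on your good particles, and process live against your low-pass filtered map, stopping once the ligand is clear. Check whether any unexplained density could be peptide, especially in the substrate groove.

Start with the most informative compounds. If half a day each proves insufficient, four or five distinct chemotypes would serve your committee well.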